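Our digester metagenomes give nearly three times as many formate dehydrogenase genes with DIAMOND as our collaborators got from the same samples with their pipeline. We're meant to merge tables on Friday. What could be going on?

Most likely your DIAMOND search is also catching related enzymes, since its default cutoff is permissive.

- Nitrate reductases and NuoG can match a database containing only formate dehydrogenases. Add these relatives as decoys and keep best hits, starting at an E-value of 1e-20 and 70% reference coverage. NuoG can still pass, because it shares the fold despite lacking the cofactor. Align every molybdenum or tungsten enzyme hit and require the metal-binding cysteine or selenocysteine (E. coli FdhF position 140). Retranslate genes truncated there, and list unresolved fragments separately.
- You may be counting different things. DIAMOND reports up to 25 targets per query, so count unique genes and catalytic subunits only.
- Their pipeline may cluster genes, drop short contigs or miss some families, so compare inputs and definitions.

Count your unique query IDs first, then run one identical protein file through both pipelines and check 30 hits unique to yours against Swiss-Prot and for neighbouring nuo genes. For Friday, put every sample through one agreed method, or keep the counts in separate labelled columns. Until the ligand is checked, call them "formate dehydrogenase-like".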